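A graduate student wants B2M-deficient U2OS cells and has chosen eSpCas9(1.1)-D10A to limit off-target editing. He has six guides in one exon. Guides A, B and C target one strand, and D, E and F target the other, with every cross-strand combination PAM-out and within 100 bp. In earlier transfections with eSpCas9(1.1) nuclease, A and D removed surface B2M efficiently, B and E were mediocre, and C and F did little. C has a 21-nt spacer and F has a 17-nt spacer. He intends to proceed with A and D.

Question 1. Which guides do his results allow him to eliminate?

They eliminate none. A guide that is weak with a high-specificity nuclease can perform well in a pair with the matching D10A nickase, even if its spacer is extended or truncated. C with D might therefore beat A with D. The reason is unsettled. The nuclease needs both HNH and RuvC, whereas D10A uses only HNH, so poor RuvC cutting may cease to matter. A strong partner may also compensate for a weak one.

Question 2. How should he choose his pair?

He should transfect all nine pairs with eSpCas9(1.1)-D10A in three independent replicates. He also needs a non-targeting control and each guide alone with the nickase, all at the same total DNA. The lone guides serve only as controls, since single nicks give too little knockout for ranking.

He measures the transfected fraction around day 3 and the B2M-negative fraction around day 10, then calculates (negative fraction − non-targeting background) / transfected fraction for each well. He ranks the pairs, judges ties from replicate variation and abandons a guide only if all three of its pairs are clearly outperformed.

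Next he repeats the leaders and sequences amplicons covering both nicks, expecting mostly deletions. The best reproducible pair wins, with predicted off-targets deciding ties.

Question 3. Can he count on the weak guides working, and what if every pair disappoints?

He cannot count on it. The evidence is limited to plasmid transfections at a few targets and gives no assurance that two inactive guides, such as C and F, will work together. If C's extra base is a mismatched 5′ G, that adds an uncertainty which only his own pairs can resolve. Should all nine be weak, he should compare ordinary D10A or Sniper-Cas9-D10A before redesigning spacers. Sniper is less specific than his chosen enzyme but tolerates truncated guides better.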